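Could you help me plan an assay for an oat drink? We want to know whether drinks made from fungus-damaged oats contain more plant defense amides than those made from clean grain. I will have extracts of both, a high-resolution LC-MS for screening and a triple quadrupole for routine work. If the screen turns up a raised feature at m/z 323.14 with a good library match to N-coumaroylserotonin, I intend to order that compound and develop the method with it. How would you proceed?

Order it, but first record MS/MS of 323.14 in your extract with and without a spike, comparing retention and the acyl fragment. In small-scale lager from barley heavily inoculated with Fusarium culmorum, a convincing match is actually another compound, eluting separately and giving 131.05 rather than 147.04. The standard's transition could miss such a peak. That finding doesn't settle oats, so let your comparison decide. With matching retention and diagnostic fragments, proceed as planned. With a separate peak giving 131.05, withhold the name and try 323.1 → 131.05, testing it on damaged-grain and clean-grain drinks before routine use.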